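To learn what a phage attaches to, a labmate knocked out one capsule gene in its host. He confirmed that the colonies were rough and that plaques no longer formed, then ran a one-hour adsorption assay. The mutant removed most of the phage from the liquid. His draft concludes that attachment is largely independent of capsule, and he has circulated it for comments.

The claim rests on one mutant at one late time, with colony texture as the only direct sign of capsule loss. Rough, resistant cells, including those lacking wcaJ, can still carry high-molecular-weight polysaccharide. Mutants that look alike may bind most of the phage or almost none, so his conclusion could depend on which gene he picked.

He should add a second capsule mutant and inspect both beside the wild type. That means extracting equal cell numbers with hot phenol and water, clearing protein, nucleic acid and lipopolysaccharide, and comparing polymer sizes on an alcian blue-stained 12% SDS-PAGE gel. He should also repeat adsorption on equally dense mutant cultures at 10 and 60 minutes, using 100 × (1 − free titre / simultaneous cell-free titre).

Uptake that grows only in mutants with large polymer points towards that material. Uptake without it justifies seeking another receptor. The evidence varies across laboratories, and he needs to check his own host. Until then, the draft should report the adsorption and say that residual capsular material has not been excluded.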